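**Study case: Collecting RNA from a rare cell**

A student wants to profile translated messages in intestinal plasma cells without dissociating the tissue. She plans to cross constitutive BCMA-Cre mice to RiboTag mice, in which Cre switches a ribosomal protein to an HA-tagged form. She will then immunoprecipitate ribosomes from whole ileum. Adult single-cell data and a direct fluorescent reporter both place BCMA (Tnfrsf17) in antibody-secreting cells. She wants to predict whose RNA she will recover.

Investigators usually predict tagging from adult expression, but this ignores recombination inherited from embryonic ancestors.

**1. Whose RNA should she expect?**

Expect RNA from the whole ileum. Tnfrsf17 is transcribed in 4- to 8-cell embryos, and constitutive BCMA-Cre can mark every tissue.

**2. What would have warned her?**

She should have examined separate stages from oocyte through early post-implantation. Direct reporters reveal only recent expression.

**3. What comes next?**

Because alleles recombine differently, she should stain for HA across tissues alongside Cre-negative littermates, then consider adult-induced CreERT2 if tagging is broad.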